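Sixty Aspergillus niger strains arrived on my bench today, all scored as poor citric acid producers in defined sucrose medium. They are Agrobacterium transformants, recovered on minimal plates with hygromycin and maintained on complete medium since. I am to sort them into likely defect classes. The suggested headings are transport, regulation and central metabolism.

I need another heading for auxotrophs. Those original plates also carried bacteria and untransformed mycelium, which might have supported deficient colonies. That feeding is conjecture, but I can test the deficiency directly. Any such survivor would make little acid in defined medium, so screening would collect them.

I will prepare clean single-spore cultures, wash the conidia and spot equal numbers, well separated, on complete, minimal and production media. After seven days I will compare them with the parent. Strains needing complete medium count as candidates until an added nutrient rescues growth and acid output.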